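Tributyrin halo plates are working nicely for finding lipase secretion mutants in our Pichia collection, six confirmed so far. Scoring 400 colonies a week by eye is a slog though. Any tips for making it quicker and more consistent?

I'd put the colonies on a fixed grid, image the plates and let software rank the halos, so that you only inspect the best few percent.

1. Array the strains from 96-well cultures with a pin replicator onto rectangular plates. Your 400 then fit on about five plates, and growing the cultures to saturation first evens out the inoculum. Drop to 48 per plate if halos merge.

2. Include three or four parent spots and one or two confirmed mutants on every plate. Scatter them asymmetrically, which also makes the orientation obvious.

3. Pour a fixed volume on a level bench and emulsify the tributyrin the same way each time, since depth and droplet size both affect clearing. Keep your current incubation time, but hold it constant.

4. Image with the lids off, using a flatbed scanner with a black background or a fixed camera with oblique lighting. A phone on a stand is fine if you lock focus and exposure.

5. Measure colony and halo diameters with a Fiji macro, using one threshold for colonies and another for clear zones. CellProfiler is a good alternative if you'd rather avoid scripting.

6. Divide halo diameter by colony diameter and express that relative to the parent on the same plate. Retest anything more than about three standard deviations from the parent. Plot halo against colony size too, because tiny colonies give flattering ratios and edge colonies often grow larger.

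Before switching over, run a plate with replicates of your six mutants and the parent, and check that your cutoff recovers all six.

If you'd prefer to stay manual, the grid alone helps a lot: score each spot as smaller than, equal to or larger than the parent. For finer ranking of the shortlist, assay supernatants with p-nitrophenyl butyrate at 405 nm, subtract a substrate blank and normalise to culture density.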